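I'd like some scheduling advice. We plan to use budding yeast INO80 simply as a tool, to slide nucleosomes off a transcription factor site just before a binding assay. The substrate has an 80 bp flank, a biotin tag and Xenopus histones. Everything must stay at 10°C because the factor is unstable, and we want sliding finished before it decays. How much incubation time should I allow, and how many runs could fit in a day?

Before drawing up a timetable, look at where your components come from. You are relying on the speed of an enzyme whose substrate is borrowed from a distant relative. Such pairings can work, yet run far below their natural pace, probably because the enzyme lingers in a ground state.

In your case the yeast remodeler will be pushing frog histones, and at 10°C that takes about 45 times longer than pushing yeast ones. Each minute otherwise needed becomes three quarters of an hour. Wait it out and your factor may decay. Stop early and many sites will still be covered, which could look like poor binding.

Choose histones to suit the remodeler, and then set the schedule. Assemble with yeast H2A, H2B and H3. Xenopus H4 is an acceptable fourth component, altering the rate no more than twofold, but the other three all need replacing. Run a pilot on your own DNA at 10°C, with 40 nM INO80, 10 nM nucleosomes and 1 mM ATP, since your sequence may shift the rate. Fit the fraction moved to a single exponential to get k. Allow 5/k for sliding, which brings you within about 1% of the plateau, and add your assay and handling time to work out the runs per day.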